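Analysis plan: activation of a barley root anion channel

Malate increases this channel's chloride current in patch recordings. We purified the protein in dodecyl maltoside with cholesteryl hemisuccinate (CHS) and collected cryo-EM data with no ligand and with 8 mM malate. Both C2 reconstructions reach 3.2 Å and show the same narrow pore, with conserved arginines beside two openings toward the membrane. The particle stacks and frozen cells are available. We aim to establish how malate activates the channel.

The matching maps cannot yet show that malate needs voltage to act, because both samples contain a possible competitor. The CHS sterol can lodge in lateral openings while its succinate binds the malate-coordinating arginines, apparently trapping lipid-plugged states. CHS concentrates in micelles, so excess malate offers no assurance. Step 2 is the decisive experiment and takes priority.

1. We will inspect both maps for sterols whose head groups touch the arginines. Malate density elsewhere in the pore will not exclude competition.

2. We will repurify with no CHS from solubilization onward, holding other conditions fixed. If stability requires it, we will exchange into lauryl maltose neopentyl glycol (LMNG). We will image with and without malate to separate ligand effects from those of CHS removal.

3. We will classify all four datasets equally thoroughly in C1, focusing on the pore and lateral openings, because symmetry blurs asymmetric lipids. We will compare pore contents and side chains, since plugged and unplugged backbones may differ by only about 1 Å.

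4. We will provisionally assign chains of 16–18 carbons to phospholipid, as LMNG tails have about ten. Lipid extraction and tandem mass spectrometry will establish which lipids are present, though not their positions.

5. We will calculate pore radii with and without modeled lipids to distinguish plugs from protein constrictions. Bare chloride needs about 1.8 Å.

6. We will test contacts by mutagenesis and patch clamp, and permeation by simulation under voltage. Even a wide pore may need further rearrangement to conduct.

Evidence for this competition is indirect and comes from one channel, and lipid gating in native membranes remains hypothetical. Until our comparison is complete, we will report only that no malate-dependent change was detected in the presence of CHS. If omission changes nothing, we will proceed to bilayers and voltage.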